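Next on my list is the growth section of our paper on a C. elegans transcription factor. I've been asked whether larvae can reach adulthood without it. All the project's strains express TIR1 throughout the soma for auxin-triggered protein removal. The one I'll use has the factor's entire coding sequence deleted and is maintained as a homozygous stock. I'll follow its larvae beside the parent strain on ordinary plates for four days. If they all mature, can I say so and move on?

I would distrust normal growth if I were relying on one auxin to remove the protein. With somatic TIR1, worm larvae depleted of NHR-25 mostly arrest on 4 mM IAA, yet none do on 4 mM K-NAA, so negatives of that kind need both compounds.

My animals have no gene to make the protein from, and neither do their mothers. Auxin plays no part. I'll score the plates as intended and, if the worms mature, write that the factor is unnecessary for reaching adulthood under these conditions.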